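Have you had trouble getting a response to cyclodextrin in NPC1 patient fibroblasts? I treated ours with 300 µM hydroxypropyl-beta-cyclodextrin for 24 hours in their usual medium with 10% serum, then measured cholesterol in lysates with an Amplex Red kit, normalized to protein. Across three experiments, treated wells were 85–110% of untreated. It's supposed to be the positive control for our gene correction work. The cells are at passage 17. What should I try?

I don't have bench experience of my own, but the likeliest problem is your readout. Cyclodextrin moves cholesterol out of lysosomes, and much of it is redistributed or esterified within the cell. Amplex Red with the kit's esterase measures total cholesterol, which can barely change at 24 hours despite a good response.

I'd switch to filipin. Fix in 4% paraformaldehyde, stain at 50 µg/mL for an hour in the dark without detergent, and quantify the bright perinuclear puncta alongside healthy fibroblasts. Filipin bleaches quickly, so focus in another channel and keep exposures identical.

Timing and serum may also contribute, since LDL keeps refilling the lysosomes. On one plate, compare 0, 300 µM and 1 mM cyclodextrin at 24, 48 and 72 hours in your usual medium, checking cell counts too. If clearance is weak, try lipoprotein-deficient serum during treatment with its own untreated control, because LDL withdrawal alone reduces storage.

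Passage 17 is a lesser concern unless the cells are enlarged or slowing down. If so, or if untreated cells look little different from healthy ones, thaw an earlier vial.

If you need a plate reader assay, run Amplex Red with and without esterase and look for a fall in free cholesterol, though expect a smaller window. Filipin will also suit your gene correction better, because it reveals rescued cells within a mixed population.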